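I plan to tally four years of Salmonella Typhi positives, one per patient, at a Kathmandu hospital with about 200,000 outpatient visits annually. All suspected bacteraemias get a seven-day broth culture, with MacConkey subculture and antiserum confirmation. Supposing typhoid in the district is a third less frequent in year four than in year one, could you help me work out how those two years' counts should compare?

Let's write each year's count as the number of typhoid cases in the district, multiplied by the fraction who come here and are cultured, multiplied by the fraction whose culture is positive. When we divide year four by year one, anything that stays constant cancels. Blood culture misses perhaps 40 to 50% of cases, but missing the same share in both years leaves the ratio intact.

What if attendance or culturing changes? To erase a fall of one third, the hospital would have to capture 50% more of the district's cases. To create that fall from nothing, it would have to capture a third fewer. Those are large shifts for a busy hospital that cultures every suspected bacteraemia, and nothing you describe suggests one. Smaller drift is plausible: a 10% change in capture or catchment population would move our ratio to about 0.60 or 0.73, still a clear decline. We can check by listing annual visits and cultures beside the positives, remembering that positivity per culture also moves with other causes of fever.

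We might also worry about antibiotics taken before arrival, which suppress growth in the broth. Again, only a change between years matters. If sensitivity slipped from 55% to 50%, our ratio would become about 0.61, so it would take a substantial change in prescribing or blood volume to mislead us.

So we should expect year four's count to be about two thirds of year one's. If year one gave 300 positives, we would expect about 200, with counting noise giving a rough 95% range of 0.56 to 0.80 for the ratio. The counts will greatly understate the district's total burden, but they should reflect its proportional decline.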